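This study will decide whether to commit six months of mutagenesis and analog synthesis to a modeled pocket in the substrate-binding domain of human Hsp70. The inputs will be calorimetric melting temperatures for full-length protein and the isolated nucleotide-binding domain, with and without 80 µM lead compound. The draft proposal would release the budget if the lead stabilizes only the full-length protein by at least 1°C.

A quick approval on that criterion could fund work on a pocket the lead never occupies. The detergent CHAPS also raises full-length Hsp70's melting temperature by a degree or two while leaving the isolated domain unchanged.

Because laboratories' results disagree, we will measure that effect on our own preparations. Both constructs will be scanned in triplicate with vehicle, lead, a known ligand and 80 µM CHAPS, with buffer and DMSO matched. Shifts will be calculated against each construct's vehicle mean. A detergent match will mark the site as unresolved, while a flat or downward response will leave the domain a candidate.

In both cases, we will run surface plasmon resonance on each construct, using twofold dilutions from 200 µM where soluble and the known ligand as a positive control. A one-site plateau should not exceed the immobilized protein response times the lead-to-protein molecular weight ratio.

Saturable binding that depends on the substrate-binding region, or a structure showing the lead there, will release the budget. Otherwise, we will retain the lead and defer pocket-directed spending.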